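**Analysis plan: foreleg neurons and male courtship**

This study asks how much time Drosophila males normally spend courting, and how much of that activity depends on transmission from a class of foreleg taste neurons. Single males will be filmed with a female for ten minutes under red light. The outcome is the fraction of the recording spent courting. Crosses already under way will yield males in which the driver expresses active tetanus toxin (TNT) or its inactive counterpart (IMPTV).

**Reference group.** We will add males carrying UAS-TNT and the driver's empty landing site, and their mean will define normal courtship. IMPTV expression can itself lower a response partway toward the silenced level. Using it as the reference could understate courtship, whereas dropping it could exaggerate the contribution of silencing. Its effect with this driver is unknown and will be measured.

**Design.** All genotypes will share a background and be filmed in the same sessions. Driver-only males will test for GAL4 effects. Each pair is one replicate.

**Estimates.** We will give Tukey intervals for reference minus TNT (total loss), reference minus IMPTV (loss without cleavage), and IMPTV minus TNT (loss from synaptic block, assuming similar expression).

**Decision rules.** We will credit the whole deficit to silencing only if reference and IMPTV males agree within a narrow interval and both exceed TNT males. An intermediate IMPTV mean will be reported as such, with a possible nonspecific component. Similar reductions in both toxin groups will leave the role of transmission unresolved. Any IMPTV shortfall will prompt testing of UAS-IMPTV without the driver.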